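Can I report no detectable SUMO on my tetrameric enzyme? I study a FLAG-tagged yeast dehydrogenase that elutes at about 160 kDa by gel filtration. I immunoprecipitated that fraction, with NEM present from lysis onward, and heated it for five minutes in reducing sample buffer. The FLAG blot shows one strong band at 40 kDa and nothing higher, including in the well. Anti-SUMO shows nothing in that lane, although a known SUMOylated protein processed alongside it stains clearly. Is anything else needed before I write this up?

What an antibody can reach on a Western depends on the state of the protein after SDS treatment. When an oligomer survives the gel, it can conceal SUMO while its tag remains detectable. That situation calls for prolonged incubation in reducing 2× SDS loading buffer, followed by probing the freed monomers.

Your enzyme, however, runs entirely at 40 kDa, the size of one subunit. It is a tetramer in solution, but your ordinary preparation has already taken it apart. Heating it longer would have no assembly left to open and could damage the protein.

Go ahead and read the blot normally. A conjugate would be expected around 55–60 kDa for one SUMO, or higher for several, and neither antibody detects anything there. You included NEM to preserve conjugates, and your positive control shows that the procedure detects them.

Show both full blots with the control, and report that SUMOylation was not detected in this fraction under your growth conditions. That wording allows for a small modified population below your detection limit.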